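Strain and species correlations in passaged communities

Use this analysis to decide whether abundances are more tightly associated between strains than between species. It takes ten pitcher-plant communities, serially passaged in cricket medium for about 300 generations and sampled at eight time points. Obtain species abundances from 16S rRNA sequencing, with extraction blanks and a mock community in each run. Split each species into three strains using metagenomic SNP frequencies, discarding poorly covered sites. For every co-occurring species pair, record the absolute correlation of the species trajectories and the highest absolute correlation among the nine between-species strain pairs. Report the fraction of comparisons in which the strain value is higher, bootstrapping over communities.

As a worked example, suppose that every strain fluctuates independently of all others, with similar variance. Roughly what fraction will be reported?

My first instinct is that independent strains should favour neither level, giving one half. But the two sides differ in more than taxonomic resolution: I am comparing the largest of nine correlations with a single one. With eight time points, chance correlations are large, averaging roughly 0.3 in absolute value, and more if trajectories drift.

Would summing strains into species compensate? With similar variances, the species correlation is approximately the sum of the nine signed strain correlations divided by three. It therefore has about the same chance spread as any one strain correlation. If all ten values were independent, the species value would be the largest one time in ten, so the strains would win 90% of comparisons.

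They are not quite independent, because the species value is built from the strain values. A large species correlation tends to come with at least one large strain correlation, which pushes the fraction somewhat higher. Longer series would shrink both sides together, and bootstrapping communities would only put an interval around the same biased number.

I expect a reported fraction of roughly 90–95%, even with no association between any strains. A result in that range would not show tighter coupling at strain level. I would compare it with a null that preserves each strain's temporal behaviour while breaking between-species alignment, such as shifting one species' strains together in time and repeating the whole calculation, including the maximum. Alternatively, I could compare the mean absolute strain correlation with the species value.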